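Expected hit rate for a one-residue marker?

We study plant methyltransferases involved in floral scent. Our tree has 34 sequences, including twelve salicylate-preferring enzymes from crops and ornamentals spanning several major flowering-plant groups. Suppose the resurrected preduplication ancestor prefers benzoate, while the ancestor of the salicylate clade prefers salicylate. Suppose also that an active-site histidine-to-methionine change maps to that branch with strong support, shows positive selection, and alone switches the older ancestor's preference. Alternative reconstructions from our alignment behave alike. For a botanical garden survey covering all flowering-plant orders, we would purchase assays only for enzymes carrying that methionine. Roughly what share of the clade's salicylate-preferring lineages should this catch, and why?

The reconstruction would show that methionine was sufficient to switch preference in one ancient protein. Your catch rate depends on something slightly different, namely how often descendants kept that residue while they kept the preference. Nothing so far establishes that they all had it to keep. The mutagenesis shows what methionine can do, while its date comes from just 34 sequences, and every alternative reconstruction shares their gaps. Could several later gains have been merged into one? If your crops and ornamentals come from groups that each acquired it, with their methionine-free relatives unsampled, a single ancient gain would look like the best explanation. The selection test relies on that same sparse tree, so it offers no independent date.

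Both ancestral preferences could be right even then, with another substitution responsible for the original switch. Entire branches would prefer salicylate and never have had your marker. Whether that describes this clade, and how many branches it affects, cannot be calculated from the present alignment. It takes assays of enzymes your rule would exclude.

The share caught is therefore unknown and could fall well short of nearly all, since the methionine may be convergent. Choose clade members across the orders for assay regardless of residue, and use those results to measure the marker's coverage.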